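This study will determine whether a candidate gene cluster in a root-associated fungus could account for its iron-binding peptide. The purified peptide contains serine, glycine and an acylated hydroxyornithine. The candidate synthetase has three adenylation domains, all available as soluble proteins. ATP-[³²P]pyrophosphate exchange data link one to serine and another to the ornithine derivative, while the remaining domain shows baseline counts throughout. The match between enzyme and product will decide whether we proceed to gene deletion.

The cluster will not be judged until the unassigned domain has been tested in the forward direction. Exchange requires reversible adenylation, so baseline counts cannot distinguish an inactive domain from one that scarcely reverses. Scoring it as inactive could make us reject the correct cluster.

**Additional screen.** The two clear profiles will be retained. The remaining domain will undergo hydroxylamine trapping across the panel. Reactions of 300 µL will contain 75 mM Tris, 150 mM hydroxylamine, 15 mM MgCl₂, 10 mM ATP, 5 mM amino acid and 10 µM enzyme, adjusted to pH 8. Following 16 hours at 30 °C, each will receive 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuged supernatants will be read at 540 nm.

**Scoring.** Every substrate will have its own no-enzyme blank subtracted. The acylated hydroxyornithine colours iron by itself and will be assessed by mass spectrometry. Relative activity will equal 100 × net signal / highest net signal within one domain and assay. The highest response clearly exceeding the no-amino-acid control will be assigned provisionally, with initial rates settling close rankings.

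**Confirmation.** A construct including the cognate phosphopantetheinylated thiolation domain will receive substrate, ATP and magnesium. The predicted intact-mass increase is n × (amino acid mass − 18.01 Da), where n is the number of residues attached. Amino acid and ATP will be held near two equivalents per protein, since repeated loading could otherwise hide the single-residue peak and make a correct assignment seem wrong.

**Decision.** Deletion will proceed if the confirmed substrates explain the peptide, allowing one domain to supply several positions. Failure in both screens will leave the match unresolved while we examine panel coverage, folding and boundaries, including retention of the upstream condensation domain.

**Limits.** The frequency of false negatives in exchange is not established. A trapping hit will not be reported as proof of irreversibility, because that assay runs longer with more enzyme.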